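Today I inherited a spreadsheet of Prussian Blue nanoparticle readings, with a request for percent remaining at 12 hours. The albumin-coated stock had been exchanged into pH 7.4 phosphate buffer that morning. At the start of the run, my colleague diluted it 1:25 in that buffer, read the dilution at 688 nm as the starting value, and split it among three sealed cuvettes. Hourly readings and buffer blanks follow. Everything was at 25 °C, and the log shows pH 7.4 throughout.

My default is to call the diluted stock 100%, which goes wrong when that reference is in water and the samples are at pH 7.4. That transfer reversibly blue-shifts the band and takes about a fifth off its height in seconds, and I would be mistaking this for decomposition. The reference then has to be a freshly mixed sample in the assay buffer.

Here, though, the stock was already in pH 7.4 phosphate, and it was diluted and read in the same buffer. Any shift happened during the exchange, before the first measurement. The starting value is directly comparable with the rest, so I can use it as it stands.

I will subtract the buffer blanks, calculate 100 × A(12 hours) / A(start) at 688 nm for each cuvette, and report the mean and spread. The pH log gives me no drift to worry about, and nothing needs correcting or repeating.

I will note that absorbance stands in for intact material, and that the result says nothing about losses before the run began.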